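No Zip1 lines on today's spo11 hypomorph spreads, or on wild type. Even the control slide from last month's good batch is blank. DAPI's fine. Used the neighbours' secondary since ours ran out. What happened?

The borrowed secondary is my best bet, most likely because it recognises the wrong species. A blank control from a good batch points to staining or detection.

Check that the label matches your Zip1 primary's host, and that the fluorophore suits your filters. A far-red dye will look blank through the eyepieces. If both match, the aliquot may be dead or already diluted, so ask whether it has worked recently and at what dilution.

Today's slides are probably recoverable. Soak off the coverslips in PBS, wash, reblock and add a proven, matching secondary at about 1:200 to 1:500 for two hours at room temperature. Try a wild-type slide first. If it stays blank, restain with a fresh aliquot of primary, in case that was omitted or has gone off.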